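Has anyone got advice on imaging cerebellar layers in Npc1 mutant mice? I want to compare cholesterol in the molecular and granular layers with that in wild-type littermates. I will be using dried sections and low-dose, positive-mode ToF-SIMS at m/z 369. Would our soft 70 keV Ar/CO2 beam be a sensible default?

Those layers are grey matter, which Ar/CO2 leaves nearly blank even when cholesterol is there. Soft as it is, it gives fewer m/z 369 counts than the more fragmenting 40 keV C60. C60 varies between labs and can miss grey matter too, so start with water clusters. To verify, image neighbouring unused patches of spare cortex with water and Ar/CO2, matching the dose and staying in positive mode. If water leads by well over the patch-to-patch spread, your default is under-detecting. Use water for both genotypes.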